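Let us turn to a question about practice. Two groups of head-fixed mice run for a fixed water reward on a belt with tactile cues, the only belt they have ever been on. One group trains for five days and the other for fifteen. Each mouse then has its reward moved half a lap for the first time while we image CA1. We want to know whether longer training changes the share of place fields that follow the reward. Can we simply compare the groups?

You would hesitate if the less experienced condition were a second environment. There, CA1 can become mostly goal-referenced and stay so, and you would need a retest after matched training to separate novelty from order. Evidence for that is thin and labs disagree, so check it whenever your own design adds a belt.

These mice, however, have known just one belt, so environment order cannot differ between the groups. Go ahead with the ordinary comparison. Calculate each mouse's fractions of fields that stay, follow the reward or do neither, and compare them between groups.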